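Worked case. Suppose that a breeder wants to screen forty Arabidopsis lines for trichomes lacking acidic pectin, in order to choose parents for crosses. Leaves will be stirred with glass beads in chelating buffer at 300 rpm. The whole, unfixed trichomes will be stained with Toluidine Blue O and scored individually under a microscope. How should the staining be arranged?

Pectin-rich leaf debris might seem the chief hazard, but individual scoring allows the clumps to be ignored. More important is that the screen rewards a failure to react, in objects that the reagent must first penetrate. Inaccessible material gives the same blank as missing material. In protein analysis, for example, mild digestion of aggregates on beads leaves proteins unidentified, possibly because the enzyme never reaches them.

Here the dye takes the enzyme's place, and the whole cell that of the aggregate. Lines with normal pectin could be selected as deficient, wasting the crosses. The timing has to be known from experience: vortexed trichomes mostly become pink-purple in five minutes, whereas stirred ones are largely pale then and stained by an hour. Their slowness probably reflects less injury.

Mix 20 µL of rinsed suspension with 20 µL of 0.02% dye and incubate for 60 minutes in the dark. Before the full screen, examine the reference and a few contrasting lines at 5, 30, 60 and 120 minutes, and adopt one time at which all have reached a plateau.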